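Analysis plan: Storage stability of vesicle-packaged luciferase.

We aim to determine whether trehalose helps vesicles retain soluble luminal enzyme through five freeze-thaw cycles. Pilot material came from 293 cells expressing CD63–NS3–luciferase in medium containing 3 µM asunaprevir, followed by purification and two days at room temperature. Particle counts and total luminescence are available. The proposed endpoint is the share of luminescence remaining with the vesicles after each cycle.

We will replace the pilot material with vesicles produced without asunaprevir. Inhibited production leaves cargo almost wholly anchored, and warming purified vesicles for up to 72 hours does not free it, so leaky vesicles could appear to retain enzyme. Uninhibited cleavage seems slow enough to permit loading as well as release. Because this is unconfirmed for luciferase, we will first blot both preparations for free, protease-protected enzyme. Retention will be the protected free band per particle after each cycle divided by its starting value, excluding the fusion band.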